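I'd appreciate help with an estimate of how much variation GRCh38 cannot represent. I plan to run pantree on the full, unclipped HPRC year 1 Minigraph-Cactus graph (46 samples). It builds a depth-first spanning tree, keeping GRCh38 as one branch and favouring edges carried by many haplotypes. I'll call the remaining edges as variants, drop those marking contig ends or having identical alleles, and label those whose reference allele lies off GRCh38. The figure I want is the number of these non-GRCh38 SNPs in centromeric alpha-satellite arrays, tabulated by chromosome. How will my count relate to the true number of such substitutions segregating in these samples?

The deciding detail is how alpha-satellite enters this graph. Minigraph-Cactus largely fails to align these long, rapidly evolving repeat arrays between haplotypes. The unclipped graph retains their sequence, but much of it sits in long, unaligned paths private to one haplotype.

Pantree can only report variation expressed in the graph's topology. A SNP appears when homologous sequences share flanking nodes and diverge at one base. Two unaligned arrays differing by thousands of substitutions will instead yield one or a few large variant edges, and no SNPs. The year 1 assemblies also have gaps across many centromeres, so some sequence is absent and other paths stop at the contig ends you discard.

Could the SNPs you do find be artefacts of this particular build? In well-aligned, unique sequence, I would expect most to survive an independent construction. Within satellite arrays, however, non-orthologous repeat copies can be aligned together, turning differences between copies into apparent SNPs. That inflates the count, but only within the small portion that aligns, so it is unlikely to offset the substitutions hidden across megabases of unaligned sequence. It does mean that your calls are not a clean subset of the real ones.

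Expect a severe undercount, with no dependable correction factor. Differences between chromosomes will largely reflect how much of each array was assembled and aligned, and a count near zero will not imply low diversity.

I would label the table as SNPs resolved in the graph and report, for each chromosome, how much off-reference alpha-satellite is shared by at least two haplotypes. To estimate the biological number, use complete, validated centromere assemblies with a repeat-aware aligner such as UniAligner or Centrolign, and give substitutions per confidently aligned base. Where arrays have diverged too far to establish orthology, a SNP count is not well defined.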